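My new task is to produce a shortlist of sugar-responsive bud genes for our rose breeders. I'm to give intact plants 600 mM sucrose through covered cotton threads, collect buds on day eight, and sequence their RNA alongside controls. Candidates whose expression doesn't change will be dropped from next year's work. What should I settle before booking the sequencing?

Dropping a gene means trusting a negative, so I need to know that sugar reached those buds. At 300 mM and beyond, sugar crystallizes along threads in roses as its water evaporates, covered or not. I can't say that this cuts the dose, but I don't want the shortlist resting on it.

I'll feed through the rachis, the main stalk of the leaf at the sampled node. With a 1.5 mL tube already supported there, I'll strip all but the two innermost leaflets, submerge the cut end immediately, and keep the tube topped up. Sucrose at my concentration reaches the stem this way, although an advantage over threads in amount delivered hasn't been established. Controls will get 300 mM mannitol by rachis, which is only a partial osmotic match.

Parallel plants will receive about 3% of their sucrose as ¹³C-sucrose. On days four and eight, I'll compare their stems and buds with those of plants fed water by rachis. Stem enrichment alone wouldn't demonstrate bud import. I'll freeze the RNA samples and book the sequencing once the buds show label.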